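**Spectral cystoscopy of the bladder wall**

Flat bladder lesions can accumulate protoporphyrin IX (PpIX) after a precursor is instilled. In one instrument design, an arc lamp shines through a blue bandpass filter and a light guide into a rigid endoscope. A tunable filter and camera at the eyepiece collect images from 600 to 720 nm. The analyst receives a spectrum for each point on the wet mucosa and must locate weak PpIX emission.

An endoscope lit this way shares a weakness with lamp-based surgical microscopes. Residual white light crosses the excitation filter and returns from the tissue, contributing a signal that can increase toward the red and exceed autofluorescence. Dark subtraction and response calibration leave it in place. The customary decreasing baseline then fits badly, enlarging uncertainty and probably suppressing weak PpIX estimates.

The remedy is a linear baseline whose direction is set by the data:

F(λ) = a·PpIX(λ) + ΣcₖPₖ(λ) + b₀ + b₁(λ − 660)/60.

The amplitudes of PpIX and its photoproducts Pₖ must be nonnegative. The offset b₀ and **the slope b₁ may have either sign**.

Because sensitivity varies with blood content, detection is assessed point by point. Multiply (AᵀA)⁻¹, where A is the design matrix, by the residual variance to obtain the coefficient covariance. Report PpIX where the 99.99% confidence interval for a lies wholly above zero.

Evidence for this approach comes from limited microscope work. On an endoscope, verify it using PpIX-free phantoms and specular highlights, and include a measured leakage spectrum only if their residuals show systematic structure.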